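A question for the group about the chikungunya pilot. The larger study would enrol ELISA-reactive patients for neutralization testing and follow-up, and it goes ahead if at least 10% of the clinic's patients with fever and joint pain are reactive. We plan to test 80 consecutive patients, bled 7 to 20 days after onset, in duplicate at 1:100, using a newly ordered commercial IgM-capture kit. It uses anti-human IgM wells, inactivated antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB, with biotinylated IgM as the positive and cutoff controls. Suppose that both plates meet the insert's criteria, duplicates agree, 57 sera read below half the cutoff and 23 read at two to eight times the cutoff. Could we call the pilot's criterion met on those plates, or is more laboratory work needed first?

I have 23 reactive patients out of 80, or about 29%, and the criterion needs eight. The 95% interval is roughly 20 to 39%, so sampling error doesn't bring me near 10%, and consecutive recruitment limits selection bias.

Could the cutoff be misplaced? It would have to double before I began losing reactive sera, and nothing lies between half and twice the cutoff. With agreeing duplicates and two valid plates, ordinary drift won't do that.

The controls deserve a thought, because biotinylated IgM can bind the well and the streptavidin directly. They could pass even with dead antigen or detection antibody. But that failure would give me blank patient wells, and I have 23 clear signals. Weak reagents would cause an undercount, as would bleeding someone before IgM appeared. Free serum biotin should wash away before the streptavidin step, and would also lower the signal.

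What could inflate the count? Captured IgM with rheumatoid factor, heterophile, anti-biotin or anti-streptavidin activity could bind the reagents without antigen, and these controls wouldn't reveal it. To fall below eight, however, I'd have to lose 16 of the 23. That means interference at twice the cutoff or more in 20% of all the patients, against a typical rate of a few percent. Even assuming 10%, to allow for a febrile group with joint pain, I'd lose eight and retain 15. Nothing described suggests anything more extreme, and the 57 low sera argue against a generally sticky kit.

A related alphavirus could produce cross-reactive IgM on a larger scale, depending on the location. But those patients would still be ELISA-reactive, which is what the criterion counts, and the larger study's neutralization testing is there to establish what infected them. Demanding it now would add a condition that the pilot never set.

I'm highly confident that the criterion is met on these plates. I'd report 23 of 80 as IgM ELISA-reactive and go ahead without further laboratory work.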